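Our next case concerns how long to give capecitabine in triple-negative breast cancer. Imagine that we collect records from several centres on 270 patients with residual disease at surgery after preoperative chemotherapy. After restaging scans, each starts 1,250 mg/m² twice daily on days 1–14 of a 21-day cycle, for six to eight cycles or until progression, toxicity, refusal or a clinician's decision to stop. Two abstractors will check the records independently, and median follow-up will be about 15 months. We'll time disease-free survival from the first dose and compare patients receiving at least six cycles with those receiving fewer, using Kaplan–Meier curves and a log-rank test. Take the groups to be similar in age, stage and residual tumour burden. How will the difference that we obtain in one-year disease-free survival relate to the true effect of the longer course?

Kaplan–Meier comparisons and log-rank tests were built for groups known when the clock starts, such as assigned trial arms. They rely on membership being independent of what happens afterwards. Your groups lack that property: reaching cycle six requires staying disease-free for at least 15 weeks, and finishing it takes 18. Anyone who relapses earlier automatically enters the shorter group, so relapse causes short treatment, while the longer group gets guaranteed event-free time.

This immortal time bias would be minor if early relapses were rare, but residual triple-negative disease often recurs early. As a rough illustration, suppose duration makes no difference, 27 of your 270 patients relapse before cycle six, 54 stop for other reasons and 189 continue. If 15% of those still disease-free then relapse by one year, survival is 85% in the longer group and about 46 of 81, or 57%, in the shorter. That is a 28-point gap from no benefit at all. Similar baseline characteristics and accurate abstraction cannot remove it.

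Your difference will therefore very probably overstate the benefit of the longer course, possibly by tens of points, and could be highly significant even if the true effect is zero. Instead, set a landmark at about 18–21 weeks, include only patients still disease-free and under follow-up, classify them by cycles received by then, and time survival from there. Alternatively, emulate the two duration strategies with cloning, censoring and weighting. Expect a smaller, less precise difference, still open to confounding by why patients stopped.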